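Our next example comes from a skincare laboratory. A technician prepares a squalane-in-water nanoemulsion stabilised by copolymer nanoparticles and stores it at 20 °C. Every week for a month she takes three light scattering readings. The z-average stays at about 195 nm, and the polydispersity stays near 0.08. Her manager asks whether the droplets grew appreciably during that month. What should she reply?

Ordinarily you would compare the first and last z-averages, a habit that can fail with slightly water-soluble oils such as dodecane, where ripening may broaden the distribution without shifting that number. But look at her oil. Squalane is so insoluble that hardly any travels between droplets at room temperature, and her steady polydispersity fits with that. So the ordinary comparison is appropriate. She checks the difference against the scatter of her repeats and replies that there was no detectable growth over one month at 20 °C.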